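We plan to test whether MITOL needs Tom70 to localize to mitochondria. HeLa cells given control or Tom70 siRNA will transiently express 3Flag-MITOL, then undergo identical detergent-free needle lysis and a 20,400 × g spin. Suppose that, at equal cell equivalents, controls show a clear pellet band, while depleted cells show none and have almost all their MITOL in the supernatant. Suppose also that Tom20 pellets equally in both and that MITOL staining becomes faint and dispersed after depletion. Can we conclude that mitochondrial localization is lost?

Yes. Write the pellet signal as P = T × m × r, where T is total MITOL, m is its mitochondrial share in the cell, and r is the share of that protein recovered in the pellet. Estimating T as pellet plus supernatant gives P/T = m × r.

Trouble arises when someone examines one sample and assumes r equals one. In this HeLa preparation, plenty of transiently expressed MITOL enters the cytosolic fraction even when imaging shows it on mitochondria, so a supernatant band alone cannot establish a cytosolic pool.

Here, however, the identically handled control retains a clear pellet band. The procedure therefore recovers mitochondrial MITOL when it is there. Equal Tom20 shows that the depleted cells' mitochondria still sediment, and the strong supernatant band shows that T has not vanished. P/T nevertheless drops to about zero, pointing to a collapse in m, which the dispersed staining independently supports.

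That reasoning holds whatever causes the background supernatant band. Present the paired fractions and images, and conclude that Tom70 depletion causes MITOL to lose its mitochondrial localization.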